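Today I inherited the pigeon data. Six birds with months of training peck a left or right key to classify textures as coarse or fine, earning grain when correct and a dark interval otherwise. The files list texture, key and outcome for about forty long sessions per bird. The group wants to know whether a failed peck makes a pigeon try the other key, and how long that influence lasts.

Above all, I need to work out on which trials each bird was actually using the texture. A pigeon that settles on one key for a while generates errors and repeats together. Since skilled birds otherwise miss little, a pooled fit could say "repeat" even if working birds switch. Cutting session ends would leave any spells they recover from.

I will fit each bird with a GLM-HMM, a hidden Markov model with a logistic choice rule per state, using texture and bias as inputs. I will compare one to four states on held-out sessions, with multiple initialisations, remembering that left and right habits may need a state each. Engaged states should have steep psychometric curves and few easy errors. I will assign trials at a posterior above 0.8 and try other cutoffs.

Next I need the history terms, built within sessions before splitting. With right as +1 and left as −1, win_k is the choice k trials back if rewarded and zero otherwise, and err_k is its counterpart for errors. Over seven lags, I will fit:

logit P(right) = session bias + texture terms + Σ(a_k·win_k + b_k·err_k).

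Negative b_k means switching. The engaged fit is my main result, reported beside the disengaged and pooled fits, with intervals across birds and error counts. Engaged errors may be scarce, so the intervals could be wide.

Two plots will expose contamination: b_k staying positive and level across lags, and repetition increasing with the length of an error run. I will draw both before and after splitting. If neither sign appears in the pooled data and one state predicts equally well, pooling will do.

Finally, removing repetitive runs could manufacture switching. I will simulate birds that change state but have no history effects, repeat everything, and compare my weights with that null distribution. The reversal has support from only one task, without a direct comparison against trimming, so I must not adjust the states until switching appears.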